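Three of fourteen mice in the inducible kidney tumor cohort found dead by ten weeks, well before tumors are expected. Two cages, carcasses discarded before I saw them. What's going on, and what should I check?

My best bet is that the genotype is killing them before tumors form, either through kidney failure from widespread recombination or through Cre activity in another organ. Without carcasses that is provisional, but your records and the eleven survivors should narrow it down.

Deleting tumor suppressors throughout the tubules can cause cysts and uremia within weeks, and the fix is a lower or shorter induction. Kidney drivers also act elsewhere (Pax8-rtTA in some liver cells, for example), and leaky Cre can produce thymic or other tumors, which may require a different driver. If you use Pax8-rtTA;TetO-Cre to disable the RB family, leak in thymic epithelium can enlarge the thymus enough to impair breathing, even without doxycycline. Next comes the inducer itself. Tamoxifen toxicity, dosing injuries and dehydration from refusing doxycycline water usually kill during dosing or soon afterward, and call for gentler dosing or medicated chow. Flooding, fighting or infection is also possible with only two cages affected.

Today, line up the three deaths against genotype, sex, parents and induction dates, and ask the animal staff what they saw. Dead Cre-negative mice point to dosing or husbandry, dead uninduced Cre-positive mice suggest leak, and deaths weeks after induction in the full genotype suggest the deletion itself.

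Then weigh the survivors and check blood urea nitrogen and urine protein against control littermates. Keep checking daily and weighing three times a week, and agree on endpoints with your vet, typically hunching, labored breathing or 15 to 20 percent weight loss. Necropsy the first sick mouse alongside a control, opening the chest as well as the abdomen. Take serum, freeze tissue for recombination PCR, and fix kidneys, liver, spleen, thymus, heart, lungs and gut in formalin. If none sickens within two weeks, examine two survivors anyway.

Hold new inductions until then, and include uninduced and induced Cre-negative controls next time. Put a card on every cage asking staff to call you and refrigerate any carcass, since freezing ruins the histology.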